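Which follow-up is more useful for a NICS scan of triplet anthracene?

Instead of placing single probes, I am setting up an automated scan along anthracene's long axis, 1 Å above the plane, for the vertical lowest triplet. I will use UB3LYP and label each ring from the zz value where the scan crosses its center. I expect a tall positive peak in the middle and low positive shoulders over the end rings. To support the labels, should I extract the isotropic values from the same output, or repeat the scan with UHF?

Repeat it with UHF. Your scan points above the ring centers are ordinary NICS(1)zz values, so they have the same method dependence as single probes. For this state of anthracene, UB3LYP is roughly 10–30 ppm more positive than full π-space CASSCF, even when ⟨S²⟩ is close to 2. The central ring stays antiaromatic, but the end rings are weakly antiaromatic with UB3LYP, nonaromatic with CASSCF and weakly aromatic with UHF. More probes or more indices from one calculation cannot validate the method behind them.

Here is the procedure.

1. Run UB3LYP-GIAO and UHF-GIAO with identical geometry, basis and probe positions. Choose 6-311G(d) if you may add CASSCF later.
2. Above each ring center, take the negative of the shielding component perpendicular to the plane. Report both methods' values.
3. Keep the label wherever both clearly give the same sign, even if the magnitudes differ. If the signs differ or either value is near zero, call the label method-dependent.
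4. For borderline rings, look at isotropic NICS(1) as well. With UB3LYP it reads nonaromatic for these end rings, which is worth reporting.
5. If you can afford it, add state-optimized full π-space CASSCF-GIAO for the method-dependent rings. CASSCF(14,14)/6-311G(d) is feasible in Dalton. Match the geometry and basis, and use only the orbital contribution to the shielding.

Treat CASSCF as a third opinion. UB3LYP may exaggerate the antiaromaticity, or CASSCF may underestimate it through its omission of dynamic correlation, and the gap alone cannot decide between these possibilities.

Don't shift your curve down by a constant, because the gap varies from ring to ring. Don't shade the space between the two curves as an error band either, because UHF and UB3LYP do not always enclose the CASSCF value.

Plot both scans, label the middle ring antiaromatic, and mark the end rings as method-dependent.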